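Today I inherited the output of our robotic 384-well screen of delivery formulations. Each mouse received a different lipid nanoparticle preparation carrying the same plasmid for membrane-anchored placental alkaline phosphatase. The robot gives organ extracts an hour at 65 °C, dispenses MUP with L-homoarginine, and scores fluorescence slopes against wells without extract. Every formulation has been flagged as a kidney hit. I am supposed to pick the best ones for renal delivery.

Each slope sums all the phosphatase still working in that well, and mouse kidney can contribute plenty even after heat and homoarginine. Extract-free wells miss that contribution, so my universal hits are probably background. I will rerun the plate with kidneys from several vehicle-only mice, normalize to protein, and estimate each formulation's excess over vehicle using replicate animals. Then I will check candidates by staining sections beside vehicle and positive controls. A formulation makes my shortlist only if both readouts agree. For now, I can neither claim nor exclude renal delivery.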